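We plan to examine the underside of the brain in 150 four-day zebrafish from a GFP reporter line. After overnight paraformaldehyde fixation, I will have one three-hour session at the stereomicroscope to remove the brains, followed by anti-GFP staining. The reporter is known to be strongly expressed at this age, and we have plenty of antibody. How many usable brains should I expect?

Weak expression would be most people's concern, but you already know that your reporter is strong. Look instead at the stage where specimens queue for one pair of hands. The output of any such stage is the time available divided by the time per item, whatever you feed into it.

Allowing five minutes each, expect about 36 brains, fewer if any tear. Roughly three quarters of your larvae would go unused.

To lift that ceiling, replace paraformaldehyde with trichloroacetic acid (TCA), which lets collagenase release intact brains from a whole batch. The reason is probably that TCA fixes without cross-linking. Use 2% TCA overnight at 4°C in phosphate-buffered saline (PBS) with 1% Triton X-100. Wash, give 10–20 minutes of rocking in 1 mg/mL collagenase in PBS, and wash again as soon as the larvae start coming apart. Then swirl gently and pick out the brains. Keep the anti-GFP step, which works well, and do not rely on native fluorescence or bright-field detail. I cannot promise a yield, so count intact brains per starting larva in a small pilot.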